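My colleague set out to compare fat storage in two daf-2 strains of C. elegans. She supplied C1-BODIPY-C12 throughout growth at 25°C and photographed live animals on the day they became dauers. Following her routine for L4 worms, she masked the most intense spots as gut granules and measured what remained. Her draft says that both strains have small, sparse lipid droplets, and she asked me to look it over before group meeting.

The mask has probably removed the very droplets she meant to measure. Her routine suits late non-dauer larvae, where gut granules are bright and droplets weak. In freshly formed daf-2 dauers, most of the intense round structures are lipid droplets, so the leftovers cannot show whether her strains store fat alike.

I advised her to settle the identity at the stage she photographed. She should raise the same backgrounds carrying glo-4, which eliminates gut granules, give them dye from L1, and image them beside the originals after about 48 hours at 25°C without changing the settings. A pattern that survives the mutation owes little to granules, and she should then reanalyse with the mask off. Loss of the spots would point to granules, in which case she should measure droplets by fixed staining.

Fixed BODIPY should also reproduce the live pattern and any strain difference if the spots are droplets. Her revised draft could then say "C1-BODIPY-C12-labelled lipid droplets in live day 0 dauers". The control is qualitative, so she should give no percentage.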